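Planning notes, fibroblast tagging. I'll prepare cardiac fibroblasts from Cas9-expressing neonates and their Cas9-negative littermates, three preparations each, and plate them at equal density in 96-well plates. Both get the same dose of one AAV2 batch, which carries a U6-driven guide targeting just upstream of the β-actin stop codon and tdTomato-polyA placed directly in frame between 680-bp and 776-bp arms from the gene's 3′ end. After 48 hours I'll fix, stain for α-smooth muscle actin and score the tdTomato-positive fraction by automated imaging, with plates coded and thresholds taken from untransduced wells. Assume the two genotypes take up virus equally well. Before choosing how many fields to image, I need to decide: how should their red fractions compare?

The tdTomato has no promoter of its own, and U6 drives only the guide, so bright red signal should require in-frame insertion at β-actin. With Cas9, the guide cuts beside the stop codon and the AAV genome serves as the repair template. Neonatal fibroblasts divide readily, which favours homologous repair, and β-actin is expressed strongly enough to reveal the fusion by 48 hours.

Could unintegrated vector make both genotypes red and hide the difference? The arms come from the 3′ end and lack the β-actin promoter, while transcription from the AAV terminal repeats is weak. Any faint signal would also be shared, given equal dose and uptake. AAV can recombine without a cut, but typically in well under 1% of cells, and a targeted break raises that rate greatly.

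I'll therefore image enough fields to count rare events, roughly several thousand cells per preparation, and compare preparations as the replicates. The Cas9-expressing cultures should have a clearly higher red fraction, with their Cas9-negative littermates near zero.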